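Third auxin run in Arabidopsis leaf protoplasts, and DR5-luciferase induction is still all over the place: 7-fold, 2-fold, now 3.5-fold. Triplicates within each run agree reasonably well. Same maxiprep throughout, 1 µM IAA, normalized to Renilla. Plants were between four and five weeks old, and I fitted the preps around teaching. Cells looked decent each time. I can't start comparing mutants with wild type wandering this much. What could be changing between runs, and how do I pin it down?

My best bet is the state of the leaves at harvest, particularly time of day, since you're fitting preps around teaching. The circadian clock gates auxin responses, and a week's growth also changes the leaves, especially near bolting. Agreeing triplicates and a single maxiprep make pipetting and DNA unlikely culprits. Sow weekly, use the same leaves (say five to seven) from unbolted four-week-old plants, and harvest at a fixed time, such as two hours after lights on.

Next comes timing within the prep, because digestion, recovery and treatment may all have stretched around classes. Watch the gap between transfection and IAA, since luciferase made during a long wait can raise the background and shrink fold induction. A workable schedule is three hours of digestion, 30 minutes on ice, five minutes in PEG, an hour of recovery and a fixed 16 hours with IAA. Count the cells and adjust to 200,000 per ml before transfection, as density matters too.

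The third candidate is the IAA, which degrades in light and in dilute solution. Freeze single-use aliquots, dilute on the day and incubate in the dark.

Before doing more, look at the raw counts from your three runs. High mock firefly relative to Renilla in the weak runs suggests a raised baseline, perhaps from endogenous auxin or accumulated luciferase. Try an extra wash, and check whether those runs waited longer for IAA. The best rest depends on the cells and reporter, so if yours varied, split one transfection and add IAA after one hour, six hours or overnight, keeping treatment length equal. A steady mock with lower treated values points to responsiveness or the IAA. Low Renilla suggests poor transfection or viability, and mock counts near background make any fold change unreliable.

Then do two or three wild-type runs on teaching-free days, with mock, 0.1, 1 and 10 µM IAA, plus 1 µM NAA as a more stable comparison. If only NAA is consistent, blame the IAA. If both wander, compare morning and afternoon harvests from one tray.

You don't need identical inductions to start on the mutants, though. Grow and prepare wild type alongside them every time, collect at least four independent runs, and analyze log ratios with run as a blocking factor. A consistent genotype difference can show through considerable daily variation.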